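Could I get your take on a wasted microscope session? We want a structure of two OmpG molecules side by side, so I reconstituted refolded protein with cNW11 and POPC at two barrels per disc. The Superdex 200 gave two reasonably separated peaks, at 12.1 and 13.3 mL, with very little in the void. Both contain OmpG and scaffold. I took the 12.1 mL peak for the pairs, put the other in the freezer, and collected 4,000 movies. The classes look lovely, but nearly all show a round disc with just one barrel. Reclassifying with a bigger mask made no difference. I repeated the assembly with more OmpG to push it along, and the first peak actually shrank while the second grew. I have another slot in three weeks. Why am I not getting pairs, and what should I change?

Your pairs are probably in the freezer. Adding OmpG should favour doubly occupied discs, and it was the 13.3 mL peak that grew. Elution reflects size and shape, and a circular scaffold caps the perimeter. A second barrel displaces much of the lipid, so pairs can form a compact, oval disc that runs later than a lipid-filled disc with one barrel.

Confirm this before your next slot. Thaw an aliquot, spin it and check that it still runs at 13.3 mL. Then compare the peaks:

- Run boiled samples on a gel beside known amounts of OmpG and cNW11. Pairs should give about one OmpG per scaffold, twice the ratio in your imaged peak.
- Include unboiled samples, since the heat shift confirms that the barrels are folded.
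- Get negative stain classes or, better, a few hundred screening movies to see two pores directly.

If you find pairs, make a fresh batch at the higher OmpG ratio and rerun the centre of the second peak before freezing grids.

If that peak holds lipid-starved single barrels instead, try three to four OmpG per disc at your current POPC level and 25% either side, screening narrow fractions. The fallback is to link two barrels through an engineered disulfide before assembly. That also favours parallel pairs, which is useful because unlinked barrels can insert either way up.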